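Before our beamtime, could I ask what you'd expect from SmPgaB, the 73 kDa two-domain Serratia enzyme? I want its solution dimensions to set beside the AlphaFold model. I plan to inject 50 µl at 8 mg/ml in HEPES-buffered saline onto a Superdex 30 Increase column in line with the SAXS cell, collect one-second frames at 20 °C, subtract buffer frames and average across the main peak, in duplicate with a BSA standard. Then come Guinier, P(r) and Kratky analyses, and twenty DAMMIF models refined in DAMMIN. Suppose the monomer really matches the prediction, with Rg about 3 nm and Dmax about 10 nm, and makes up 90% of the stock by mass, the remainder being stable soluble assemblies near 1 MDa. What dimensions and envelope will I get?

Large assemblies scatter disproportionately, so the result depends on whether your column removes them. Superdex 30 Increase is a peptide column, with a fractionation range of roughly 0.1–7 kDa. Both your 73 kDa monomer and the 1 MDa assemblies will be excluded and elute together at the void volume. Your main peak will therefore contain essentially the original mixture.

Forward scattering scales with mass concentration times molecular mass. The monomer contributes 0.9 × 73, or about 66, while the assemblies contribute 0.1 × 1000, or 100. They thus supply about 60% of the zero-angle signal. If their Rg is roughly 6–8 nm, intensity-weighting the squared radii gives an apparent Rg of about 5–6.5 nm.

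Duplicates will agree, and Rg may even look steady across the peak because the species coelute. BSA will also run in the void and may look only modestly oversized, so it won't reliably warn you.

As planned, expect roughly 5–6 nm for Rg, depending on the fitting range of a probably curved Guinier plot, a P(r) tail reaching roughly 20 nm or more, and an apparent mass approaching 165 kDa. DAMMIF and DAMMIN will give an oversized, probably elongated or lobed envelope that represents neither species and falsely disagrees with AlphaFold. Switch to a Superdex 200 Increase, which will elute the assemblies well ahead of the monomer, and average monomer frames with constant Rg and a mass near 73 kDa. You should then recover about 3 nm, 10 nm and the predicted two-domain shape.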